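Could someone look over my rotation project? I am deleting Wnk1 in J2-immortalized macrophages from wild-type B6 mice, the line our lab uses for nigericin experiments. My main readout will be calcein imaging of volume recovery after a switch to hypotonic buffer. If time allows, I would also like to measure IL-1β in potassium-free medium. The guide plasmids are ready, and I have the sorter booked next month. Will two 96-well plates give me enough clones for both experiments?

Two plates of that line may give you no nulls at all. WNK1 detects falling chloride and turns on cotransporters that bring chloride and potassium back. Remove it, and NLRP3 fires more readily, so cells with both alleles disrupted probably die while you wait for colonies. Nursing the slow growers will not solve this, and heterozygotes still hold NLRP3 in check. Your two experiments are best done in different cells.

For the calcein work, do the following.

1. Get an immortalized line without NLRP3, ASC or caspase-1. This is the decisive change. If nobody can send one, knock out one of those genes first and show that LPS plus nigericin no longer releases IL-1β.
2. Transduce with lentiviral Cas9-GFP and guides to Wnk1 exon 1, then sort green cells singly.
3. Screen 30–40 clones. Something like a fifth should be null. For n clones and a null fraction p, the probability of getting any is 1 − (1 − p)^n, so even at p = 0.1, 40 clones gives about 99%. Adjust p once you have genotypes.
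4. Sequence the candidates and blot them. WNK1 is big, so run a gradient gel and transfer overnight in the cold.
5. Image them beside control clones from the same parent. Include propidium iodide, since a cell swelling as it dies can resemble one that cannot regulate its volume.

For IL-1β, you need the pathway intact. Immortalize macrophages from floxed Wnk1 CreERT2 mice and grow all you need before deleting. Give 4-hydroxytamoxifen for 48 hours, choosing the dose by blot, then prime and assay without delay alongside treated controls. Primary cells from homozygous floxed LysM-Cre mice are another option.

The evidence here is modest, and primary nulls are viable, so the obstacle may be peculiar to immortalized cells or long culture. A spare plate of your original line would let you compare yields yourself.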